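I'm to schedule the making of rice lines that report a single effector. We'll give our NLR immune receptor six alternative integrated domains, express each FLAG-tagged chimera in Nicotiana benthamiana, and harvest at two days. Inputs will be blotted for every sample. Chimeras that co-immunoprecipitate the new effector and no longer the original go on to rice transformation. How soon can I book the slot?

An unstable chimera could fake a loss of binding, but the inputs will catch that. What bothers me is that we change one part and then select on something the whole protein does. If a second route gives the same outcome, closing the first seems to achieve nothing. A drug that destroys its target by recruiting two enzymes can work just as well with one arm disabled, probably because more gets into cells and the other enzyme does the job.

Our other arm would be everything the six chimeras inherit unchanged. If that holds the original effector, I could reject all six, working ones included, and have nothing to transform.

This does happen with some rice NLRs: the original effector still comes down, though it shows no binding to the purified replacement domain and triggers no response. So the first cloning round gets a seventh construct, with the domain deleted and its flanks joined, to run beside wild type and the chimeras against both effectors. I'll book the slot for after cell-death assays with the helper NLR, and send whichever chimeras respond only to the new effector.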